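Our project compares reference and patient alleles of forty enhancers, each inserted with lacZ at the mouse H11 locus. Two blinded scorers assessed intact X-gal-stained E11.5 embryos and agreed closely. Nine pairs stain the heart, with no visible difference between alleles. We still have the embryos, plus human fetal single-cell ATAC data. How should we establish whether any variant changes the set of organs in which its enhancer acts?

A gain or loss in liver could have escaped both scorers. Staining there can be overlooked in embryos that seem perfectly readable, probably owing to the organ's own colour and its place directly below the heart. You need sections before recording either allele as silent there.

Start with both alleles of the nine cardiac pairs. To extend the list, take each enhancer's strongest overlapping ATAC peak, normalise for depth, log-transform, and z-score across cell types. Add those peaking in liver populations, erythroblasts included. Accessibility predicts activity only modestly, so let it choose specimens and nothing more.

Write "no xylene" on the histology request, because this routine solvent can dissolve your signal. Embed through ethanol and paraffin:alcohol steps, and preferably avoid xylene in dewaxing and mounting too. Cut 5 µm sections containing heart and liver, and image them without counterstain beside a nontransgenic control. Check that the original staining survived. Accept liver activity when it appears within cells on at least two sections and in two independent targeted embryos. Report positive/scorable counts and the examination method for each allele.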